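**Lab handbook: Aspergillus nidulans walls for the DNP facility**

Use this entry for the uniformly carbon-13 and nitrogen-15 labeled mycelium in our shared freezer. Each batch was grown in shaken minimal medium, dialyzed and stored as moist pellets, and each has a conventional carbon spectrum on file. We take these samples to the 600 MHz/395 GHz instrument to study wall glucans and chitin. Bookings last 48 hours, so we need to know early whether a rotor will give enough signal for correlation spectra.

1. **Make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O, 60:30:10 by volume.** The biradical supplies the polarization, and the solvent forms a glass on cooling.

2. **Place about 5 mg of washed, moist pellets in the small mortar with 50 µL of solution.** The radical must be present while the material is being worked.

3. **Grind thoroughly for 10–15 minutes by the clock.** This step decides whether the booking is usable. Pellets that are only mixed with the liquid can give no enhancement at all, apparently because radical does not get close to the crowded, partly hydrophobic wall polymers. Never swap in an extended soak or a short knead. Proper grinding can deliver about 30 times the signal, which would otherwise cost about 900 times the scans.

4. **Pack about 3 mg into a 3.2 mm sapphire rotor and cool to about 100 K.** Keep the paste wet during packing so that the wall stays hydrated.

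5. **Run the same carbon cross-polarization experiment with microwaves on and off.** Log ε = I(on)/I(off) at 99–105 ppm. These anomeric peaks belong to the polysaccharides, whereas glycerol can look excellent in a failed preparation.

6. **Determine the buildup time in that region.** A value of 3–5 seconds, together with ε around 30, shows that the radical is well spread.

7. **Fix a poor rotor before committing the remaining hours.** Regrind first, especially if buildup drags or only the solvent is enhanced, because penetration is the likeliest fault. If even the solvent is unenhanced, check the radical and ask the staff to check the microwaves.

8. **Compare a conventional spectrum after grinding with the one on file.** This helps reveal changes that would affect conclusions about native structure.

9. **Recheck these settings for any new material.** They rest on little evidence and have not been optimized. Undialyzed, fresh cells might consume more radical, so wash them well and use a cold mortar before shortening step 3. Soluble or finely dispersed samples may need no grinding.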